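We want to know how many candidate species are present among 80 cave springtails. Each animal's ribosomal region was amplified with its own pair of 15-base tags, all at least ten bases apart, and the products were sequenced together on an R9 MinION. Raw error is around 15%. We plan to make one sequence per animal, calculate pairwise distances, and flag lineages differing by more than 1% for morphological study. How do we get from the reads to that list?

A hasty list could invent or merge lineages, because loosely sorted reads yield blended sequences.

Tags d edits apart tolerate k errors when 2k + 1 ≤ d, suggesting four. But noisy tags can exceed four errors, indels shrink separation, and flanking sequence can match. The resulting mixtures can push consensus error toward 2%, exceeding your cutoff.

Therefore require both tags within two edits. Sequence until each animal has at least 30 reads, preferably 100 or more. These settings rest on limited evidence, so compare subsampled consensuses with independent references before calculating distances.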